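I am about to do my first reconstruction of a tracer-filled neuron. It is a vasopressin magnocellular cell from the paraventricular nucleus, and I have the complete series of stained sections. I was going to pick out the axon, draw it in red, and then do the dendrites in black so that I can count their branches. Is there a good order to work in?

Trace everything first and choose colors last. This cell type can send several axon-like processes from its soma and proximal dendrites, so your black branches could include axons. Look for fibers that turn toward the median eminence, travel far without narrowing, or divide extensively into delicate beaded threads. Keep separate counts for independent origins, collaterals and short beaded sprigs you cannot classify. When label stops at a myelinated bundle, check farther along, where it may return, and draw the gap. Few such cells have been described, so confirm each attachment by focusing through it.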